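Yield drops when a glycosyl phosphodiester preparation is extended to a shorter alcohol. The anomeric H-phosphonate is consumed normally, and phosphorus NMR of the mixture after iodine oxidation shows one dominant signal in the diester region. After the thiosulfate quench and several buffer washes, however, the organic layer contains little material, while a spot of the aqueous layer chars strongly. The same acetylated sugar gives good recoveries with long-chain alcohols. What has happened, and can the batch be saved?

The diester has almost certainly formed and washed into the water, so the batch should be recoverable. Without the long chain, its salt is too hydrophilic to extract well. Keep all aqueous layers cold and near pH 7 to protect the acetates and anomeric phosphate, and confirm by phosphorus NMR.

Evaporate residual organic solvent below 30 °C, then load the solution onto conditioned C18 silica. Wash out salts with water and elute with increasing acetonitrile, checking every fraction by charring. If the product isn't retained, lyophilise, extract the solids with dichloromethane/methanol, and chromatograph promptly on silica with 1% triethylamine.

Next time, quench with just enough thiosulfate to remove the iodine colour, skip the washes, and concentrate with toluene before going straight to the column.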